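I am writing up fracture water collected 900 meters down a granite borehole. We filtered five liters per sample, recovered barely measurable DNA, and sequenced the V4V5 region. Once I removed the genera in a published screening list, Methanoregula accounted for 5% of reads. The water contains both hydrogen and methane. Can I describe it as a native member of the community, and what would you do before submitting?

Hold that claim until you have controls capable of detecting archaea. Published lists mostly reflect bacterial surveys, so methanogens introduced during extraction survive screening and can match your chemistry by coincidence.

Sequence your drilling water, field, extraction, and no-template controls with the same V4V5 primers, including apparently empty reactions. Compare Methanoregula variants at single-nucleotide resolution before removing anything. Write "probable resident" for those recurring only in samples, and "possible contaminant" for those similarly represented in controls, after checking for sample carryover. Without controls, state that their origin is unresolved.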